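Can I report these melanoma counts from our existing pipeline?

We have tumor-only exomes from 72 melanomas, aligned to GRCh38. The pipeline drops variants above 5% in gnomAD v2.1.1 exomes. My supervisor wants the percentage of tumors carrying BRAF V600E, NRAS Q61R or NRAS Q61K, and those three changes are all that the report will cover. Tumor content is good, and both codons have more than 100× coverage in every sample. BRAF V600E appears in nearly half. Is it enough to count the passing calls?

Yes, count them as you planned.

The age of a population database matters when you use it to decide which unfamiliar tumor variants are acquired. Older releases can miss common inherited alleles altogether, leaving them to pose as frequent cancer mutations. An exome-wide discovery project would need up-to-date exome and genome databases plus a local panel.

Your report, however, covers three changes specified in advance. All are established somatic hotspots, and none is a common inherited allele in any population. Their interpretation does not rest on being absent from gnomAD, and no newer release would push them over 5%. Reannotation would give you the same counts. Finding V600E in nearly half is also unsurprising for cutaneous melanoma.

Apply your normal read quality criteria, confirm that the transcript annotations name the intended changes, and view any borderline calls. For each change, divide the positive tumors by the 72 evaluable tumors and give a binomial confidence interval. State your detection threshold and the tumor-only design in the methods.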